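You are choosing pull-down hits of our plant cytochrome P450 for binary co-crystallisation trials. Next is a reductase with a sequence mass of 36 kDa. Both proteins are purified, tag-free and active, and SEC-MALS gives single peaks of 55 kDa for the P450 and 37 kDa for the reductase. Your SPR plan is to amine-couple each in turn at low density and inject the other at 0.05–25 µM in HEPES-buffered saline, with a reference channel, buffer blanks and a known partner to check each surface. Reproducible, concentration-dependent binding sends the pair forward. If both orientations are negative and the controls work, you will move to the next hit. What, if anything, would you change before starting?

The decision is whether two purified proteins associate well enough by themselves to justify binary crystallisation trials. Both are active, and the reductase's measured 37 kDa agrees with its sequence mass, while 55 kDa is reasonable for a monomeric P450. There is little reason to suspect misfolding, aggregation or a substantial copurified partner.

SPR responds to refractive index near the surface, so unbound protein and mismatched buffer can resemble binding. At 25 µM, the P450 is about 1.4 mg/mL and will give a noticeable bulk response. The reference channel should subtract most of this and reveal sticking to the matrix, while the blanks handle drift. Haem absorption lies mainly well below the usual instrument wavelength. Both proteins are large enough to give measurable signals at low surface density.

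A real interaction could be hidden if amine coupling blocked a lysine-rich docking face. Reversing the orientation leaves each protein unmodified in one experiment, and the known partners show that the surfaces retain binding activity. They may use different sites, but complete masking in both directions is unlikely.

The pull-down could have depended on a membrane, a bridging protein or a metabolite in the extract. A negative result would therefore not exclude association in the plant. However, nothing given identifies such a requirement, and searching for one would go beyond choosing a pair that forms a binary complex. Very weak binding could also escape detection in saline, but a pair showing nothing at 25 µM is a poorer crystallisation prospect, and other hits are waiting. Fast dissociation alone would not hide binding, since the equilibrium response would remain.

I would start without changing the design, taking the ordinary care to match the analyte buffer to the running buffer. Reproducible, concentration-dependent binding sends the pair forward, and two negatives with working controls send me to the next hit. I am fairly confident in this as a selection rule, and would record a negative as no binding detected under these conditions.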